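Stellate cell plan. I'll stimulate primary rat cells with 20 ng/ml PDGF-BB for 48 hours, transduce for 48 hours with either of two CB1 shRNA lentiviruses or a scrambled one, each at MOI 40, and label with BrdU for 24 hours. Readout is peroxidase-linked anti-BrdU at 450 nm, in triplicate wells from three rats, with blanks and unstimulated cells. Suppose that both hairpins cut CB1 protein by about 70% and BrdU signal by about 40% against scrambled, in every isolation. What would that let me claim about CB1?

Let's walk through what these cells meet, starting with the virus. MOI 40 is a substantial dose for primary cells, and the particles, carried-over producer medium and any polybrene could all stress them or change their response to PDGF. But the scrambled wells get the same exposure. To manufacture our result, both CB1 preparations would have to be more harmful than scrambled, by a similar amount and enough to remove 40% of the signal. With the same backbone and comparable preparation and titration, that is unlikely. The hairpins themselves could silence other genes, but two different sequences giving matching knockdown and matching effects make that a poor explanation too.

Next we have the dish and medium. Stiff plastic activates stellate cells, and any serum supplies growth factors and possibly endocannabinoids. These are shared across the groups, so they define the setting, culture-activated cells, without creating the difference. PDGF arrives before the knockdown, so we are testing the maintenance of proliferation in cells already stimulated.

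Then we label and read. BrdU can itself slow cycling, but all groups get the same 24 hours, followed by the same fixation, denaturation, antibody and washes. Nothing there should single out CB1-depleted cells, and the blanks cover reagent background. The absorbance does measure total incorporation per well, so fewer cells and less synthesis per cell both lower it. A parallel cell count and viability check would tell us how much each contributes.

We can therefore claim that CB1 supports the proliferative response, measured as BrdU incorporation, of PDGF-BB-stimulated rat stellate cells in culture: reducing the protein by about 70% lowers incorporation by about 40%, with two hairpins and in all three isolations. The scrambled comparison makes this reasonable to attribute to CB1. Whether CB1 acts within the PDGF pathway itself or supports growth more generally is a separate question.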